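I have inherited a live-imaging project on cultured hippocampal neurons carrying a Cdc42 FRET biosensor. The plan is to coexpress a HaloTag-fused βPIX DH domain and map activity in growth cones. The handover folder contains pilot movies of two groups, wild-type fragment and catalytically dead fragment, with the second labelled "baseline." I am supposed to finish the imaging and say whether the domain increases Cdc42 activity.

Before I accept that label, I should ask what the dead fragment still binds. Myosin II restrains Dbl-family GEFs by their DH domains, so spare copies could compete for it and let endogenous GEFs loose. The sensor would report that extra Cdc42-GTP like any other. My supposed baseline may already be raised, which would make a real effect look like nothing.

What I need most is a HaloTag-only group in every session. I will divide each fragment group's corrected FRET ratio by that group's ratio, comparing neurons with similar expression and the same time since feeding. If both rise together, I will suspect a noncatalytic route.

I can look for displacement by proximity ligation between myosin IIB and βPIX, using a βPIX antibody directed outside the DH domain. Blebbistatin, at 50 µM for 30–60 minutes before fixation, gives me a comparison for release. Lost proximity would not prove the order of events, since active Cdc42 also separates the pair. Results from different labs conflict, so I will establish whether this happens in our neurons.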